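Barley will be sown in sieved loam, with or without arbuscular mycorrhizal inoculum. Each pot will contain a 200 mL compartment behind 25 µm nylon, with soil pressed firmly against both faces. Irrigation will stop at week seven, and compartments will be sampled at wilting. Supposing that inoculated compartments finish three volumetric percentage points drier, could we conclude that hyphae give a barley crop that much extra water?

The control here is separated from its water by something that a crop never encounters. Wherever a separator obstructs transport, a treatment can outperform the control just by cancelling the obstruction. Your three points could thus reflect water trapped in uninoculated compartments, and the crop's gain would be overstated.

Firm packing doesn't rule this out. Nylon in drying loam can become a partial air gap, probably as the soil contracts, and hyphae apparently span it. As drafted, the result would apply only to these pots. To go further:

1. Pack replicate fungus-free cores, 5 cm tall, at pot density, with nylon at mid-height in half.
2. Saturate, then dry from above, weighing twice daily and logging tensiometers 1.25 cm above and below mid-height.
3. Sample the pots both inside and outside the compartments.
4. Convert outside moisture to potential with a retention curve. Treat it as the upper reading, and convert the corresponding lower readings back to moisture.
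5. Check controls against the nylon prediction. If inoculated compartments match the nylon-free prediction, bridging is enough to explain your result.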